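Why might a bigger database identify fewer peptides? Because a mass spectrum is assigned to just one candidate. Let in shaky predictions, and wrong versions with the same mass can beat the real peptide. Deleting those matches afterwards doesn't bring it back.

And why might more labelled antibody dim a test strip? If the capture line uses that same antibody, the labelled copies probably fill the target's binding sites before it arrives. Either way, an added contender takes an opportunity that cannot be shared.

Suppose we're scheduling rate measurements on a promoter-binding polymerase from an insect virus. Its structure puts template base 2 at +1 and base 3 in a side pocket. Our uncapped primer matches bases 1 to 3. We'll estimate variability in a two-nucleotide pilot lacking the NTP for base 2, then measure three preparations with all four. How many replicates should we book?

Between pilot and experiment, we introduce a contender, and performance without a rival tends to overstate performance with one. Our spectrum, or antibody site, is +1. The added NTP could claim it from the primer. In tilapia lake virus polymerase, a primer overshooting +1 works weakly until that NTP is added, then fails, probably through competition. For our enzyme this is a suspicion, but we could be booking replicates of an empty lane.

We can't filter out a required nucleotide, so book a primer comparison first. Template position should determine the overlap, ahead of duplex stability. Test two matches against three, without the +1 nucleotide, with it, and with all four. Absence of unprimed product won't clear the longer primer. If its band disappears, use the shorter, confirm that it works, and calculate replicates from its variability in the complete mix.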